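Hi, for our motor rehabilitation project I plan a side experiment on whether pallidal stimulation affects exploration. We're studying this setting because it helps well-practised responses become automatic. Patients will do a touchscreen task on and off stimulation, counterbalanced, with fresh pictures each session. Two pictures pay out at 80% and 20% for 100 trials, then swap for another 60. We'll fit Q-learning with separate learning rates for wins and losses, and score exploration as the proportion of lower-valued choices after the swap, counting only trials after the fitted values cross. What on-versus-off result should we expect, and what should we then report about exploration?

The expected result depends on what a lower-valued choice represents in this task. For 100 trials, patients practise choosing the 80% picture. After the swap and the crossing of fitted values, the lower-valued option is normally that same practised picture. Choosing it could reflect exploration, but it could equally reflect a persisting habit.

Fresh pictures limit carryover of specific associations, and counterbalancing handles session order. Easier movement could change response times, but should not favour one picture if positions are randomised. The stated reason for using this stimulation setting is harder to dismiss. If it makes well-practised responses automatic, it should strengthen the very response being scored as exploratory.

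Waiting for the values to cross does not solve this, because a habit can persist after the patient has learned that the other picture pays better. Separate learning rates do not solve it either. With no term for choice repetition, the model must absorb persistence as slower learning from losses or noisier choice. That can also shift the crossing point, so the two conditions may be scored over different trials.

If the automaticity effect extends to picture choices, the likely result is more choices of the old favourite on stimulation, and hence a higher score, even with exploration unchanged. A delayed fitted crossing could shrink or hide that difference. The model should therefore include a gradually accumulating choice-history term, with simulations checking that it can be recovered separately from choice randomness. With only two pictures and one reversal, recovery may well fail, in which case an exploration claim would need a task offering unpractised alternatives.

As designed, an increase should be reported as more choices of the previously rewarded picture after reversal. The risk of mistaking stimulation-induced perseveration for exploration is too high for this score to support a conclusion about exploration.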